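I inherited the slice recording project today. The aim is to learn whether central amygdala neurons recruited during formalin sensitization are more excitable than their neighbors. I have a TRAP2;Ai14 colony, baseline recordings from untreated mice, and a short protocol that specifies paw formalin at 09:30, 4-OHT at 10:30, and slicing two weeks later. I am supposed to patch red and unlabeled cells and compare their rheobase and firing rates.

I will be treating each red cell as a formalin responder, so I need to ask what else could turn it red. My grip and the needle both activate this nucleus. The resulting CreER lingers and 4-OHT works for hours, so the 10:30 dose could have me patching handling cells for months. Saline counts would never tell me which kind was under my pipette.

Time should separate them. Injection-related labeling is still raised at two hours and near background around five, whereas formalin activity carries on. I will pencil in 14:30 and work as follows.

1. I will habituate the mice for five days and house them alone from three days before labeling until the day after. I will skip general anesthesia during labeling because it also recruits central amygdala neurons.
2. I will make fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80, and inject 50 mg/kg intraperitoneally. Switching to oil would mean rechecking the delay.
3. Five hours has only preliminary support, and the amount of contamination at one hour is unknown. I will therefore run formalin and saline at two and five hours, plus 4-OHT alone.
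4. I will count each side and subdivision separately at matching rostrocaudal levels.
5. Once I know treatment does not alter primary visual cortex labeling, I will divide each animal's amygdala density by its visual cortex density.
6. I will take the delay where saline sits near the 4-OHT-only value and formalin clearly exceeds saline, with each mouse counting once. Having fewer red cells to patch is a price I will accept.

Only then will I start recording, keeping cells grouped by mouse in the analysis. My write-up must say that late tagging can miss neurons active only in the first bout of pain, so an unlabeled neighbor is not necessarily unresponsive to formalin.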